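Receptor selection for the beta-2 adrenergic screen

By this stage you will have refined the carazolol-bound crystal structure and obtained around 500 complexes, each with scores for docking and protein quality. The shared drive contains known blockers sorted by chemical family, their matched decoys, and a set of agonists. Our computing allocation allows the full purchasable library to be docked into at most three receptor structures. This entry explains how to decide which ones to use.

1. Withhold some blockers from each family. Choosing and judging a model with the same compounds flatters it.

2. Sum the normalized docking and protein-quality scores with equal weight and carry forward about 25 complexes. Never require low carazolol RMSD or the aspartate salt bridge. Library compounds meet a vacant site, whose usefulness cannot be read reliably from carazolol's pose.

3. Convert each complex and the crystal into an interaction fingerprint so that contacts can be compared. Each pocket residue gets hydrophobic, aromatic, ionic, strong hydrogen-bond and weak hydrogen-bond bits, split by charge sign and by donor or acceptor.

4. Build a hierarchical tree using Jaccard distance, 1 − (bits set in both / bits set in either). Try a 0.6 cutoff and adjust it to leave a handful of clusters, which keeps testing affordable.

5. Select the best-scoring complex in every cluster. **Do not drop singletons or flipped poses.** They may admit families that other pockets exclude. Include whole small clusters when resources permit, because lower-ranked members sometimes win.

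6. Dock blockers, decoys and agonists into the selections and the crystal, using the best of three runs. The crystal is an essential control, as refinement quite often harms screening, even with a near-native pose.

7. Score blockers against decoys and then against agonists using 100 × (A − 1/3)/(2/3). Here A is the area under true-positive rate plotted against the square root of false-positive rate. The root emphasizes early hits, and random ranking gives zero.

8. Tabulate family enrichment at 1%, 5% and 10% as the share of the family found divided by the share of the library taken. An overall gain may reflect only carazolol's relatives.

9. Adopt the structures that best cover the desired chemistry, including the crystal if it wins, and confirm them with the withheld blockers. Evidence for this procedure is limited to a few receptors and one docking program, and unusual models can also perform poorly.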